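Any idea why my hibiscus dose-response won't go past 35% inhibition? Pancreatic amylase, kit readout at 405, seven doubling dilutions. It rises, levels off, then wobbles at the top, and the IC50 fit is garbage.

My best bet is that the extract's colour is pushing your top wells beyond the reader's reliable range. Hibiscus absorbs at 405 nm, and its colour drifts at neutral pH, which can distort rates and hide inhibition. Look at the raw, unblanked absorbances first, as anything above about 2 is suspect.

These are the causes I'd consider, in order:

1. The pigment is interfering. Run an enzyme-free blank at every dilution, read kinetically, and subtract each blank's slope. Blanking won't rescue an overloaded detector, so reduce the well volume or drop those concentrations.
2. The extract is shifting the pH. Hibiscus is very acidic, which affects both the enzyme and the nitrophenol colour. This usually exaggerates inhibition, so even your 35% needs checking. Measure the pH of a scaled-up top-dose mixture, and if it has moved, neutralise the extract just before use or strengthen the buffer.
3. Material is coming out of solution, so the dissolved dose stops rising and particles scatter light. Look for haze or raised absorbance at 700 nm. Spin the extract after diluting it in buffer, and stay below the concentration where it clouds.
4. The kit is masking the response. Many use a helper glucosidase, which polyphenols can also inhibit, and excess amylase can make that step limiting. Check that halving the amylase halves the rate, and dilute it or switch to direct CNPG3 if it doesn't.

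One plate can cover nearly all of this. Include acarbose, which should approach full inhibition, and spike the kit's nitrophenol standard into each extract dilution. If the spike gives a smaller or larger increase at high doses, the readout is at fault.

If interference persists, use starch and measure the released maltose by chromatography. Check one dose that way before ranking hibiscus as weak, too. Black carrot pigment preparations can inflate rates at 405 nm despite blanking, though that may not hold in every assay or for hibiscus.

If everything checks out, the extract may simply be weak on this substrate. Either way, don't fit an IC50 to data that never reach 50%. Report the inhibition at your highest trustworthy concentration, with the IC50 as not reached.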